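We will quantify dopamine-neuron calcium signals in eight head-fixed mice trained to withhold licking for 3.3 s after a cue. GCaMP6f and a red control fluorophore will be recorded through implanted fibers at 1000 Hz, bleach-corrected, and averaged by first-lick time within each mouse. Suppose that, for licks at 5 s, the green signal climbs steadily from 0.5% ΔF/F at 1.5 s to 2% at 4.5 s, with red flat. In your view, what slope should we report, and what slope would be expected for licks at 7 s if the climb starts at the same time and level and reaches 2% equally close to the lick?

Could sensor decay turn a brief burst into this ramp? GCaMP6f decays over a few hundred milliseconds, so a cue response would be fading by 1.5 s and could not drive a further three seconds of rise. The flat red channel also argues against movement artefact. The slope is therefore a fair description of the trial-averaged calcium signal.

For 5 s licks, the signal gains 1.5 percentage points in 3 s. For 7 s licks, it would reach 2% at 6.5 s, making the same gain in 5 s.

Report 0.5% ΔF/F per second, and expect 0.3% ΔF/F per second for licks at 7 s.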